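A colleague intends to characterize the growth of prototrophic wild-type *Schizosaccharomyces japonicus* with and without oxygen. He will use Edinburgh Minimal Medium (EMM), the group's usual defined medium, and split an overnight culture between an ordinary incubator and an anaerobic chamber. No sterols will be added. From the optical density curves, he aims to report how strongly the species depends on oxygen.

The plan's main weakness is that it takes the medium on trust. This species grows without oxygen or added sterols, and in EMM at 37 °C it can do so about as fast as in air. Yet laboratories disagree, with some finding no growth in strictly anaerobic EMM. No cause has been established. He could therefore report an oxygen requirement that another medium would disprove.

I recommend a preliminary run in his own chamber at the planned temperature. It should contain replicate anaerobic cultures in EMM and in yeast extract with supplements (YES), an aerobic EMM culture, and viable *S. pombe* passaged anaerobically in both media.

He should also drop the direct split. Cells grown overnight in air should enter an anaerobic preculture in the same medium, purged of oxygen, which seeds the measured cultures at the end of its exponential phase. Earlier growth is unconvincing because even *S. pombe*, which requires oxygen, divides briefly after transfer.

He should read that negative control first. If it continues growing, he must check for oxygen and repeat the run. Once it stops, sustained *S. japonicus* growth in anaerobic EMM clears the medium for use. Failure confined to anaerobic EMM, preculture included, means changing medium. Wider failure means checking the strain, media and apparatus.

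If a change is needed and rich medium is acceptable, YES will serve. The defined alternative is yeast nitrogen base without amino acids, containing 111 mM glucose, 14.7 mM potassium hydrogen phthalate, 15.5 mM disodium hydrogen phosphate, 93.75 mg/l adenine and 75 mg/l each of histidine, leucine and uracil. His prototroph should get all of it, because this is the formulation known to work. Either medium sustains anaerobic growth at 30 °C.

He should confirm growth under his conditions, then run both arms in the chosen medium, retaining the anaerobic preculture for the chamber arm.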